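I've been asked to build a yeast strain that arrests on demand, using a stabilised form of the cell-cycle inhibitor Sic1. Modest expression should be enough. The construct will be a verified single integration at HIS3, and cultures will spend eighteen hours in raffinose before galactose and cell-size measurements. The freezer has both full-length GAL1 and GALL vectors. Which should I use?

Most people would worry about copy number varying between cells, but the single integration settles that.

What bothers me is relying on a small alteration to make something harmless. Such changes often leave activity behind, and a responsive system will reveal it. I remember the plant hormone receptor engineered to recognise a different chemical, which still responds to high doses of the hormone. Here the leftover would be an inhibitor that cells clear poorly. Eighteen hours of it could enlarge them beforehand and favour escapers, so I would underestimate the size change caused by arrest.

That only tells me to look at the off state. The ranking is an empirical fact: GALL is some fifty times weaker when induced, yet leaks more in raffinose, probably because Gal80 cannot fully repress once the paired Gal4 sites are split up.

I'll take GAL1. I'll confirm its raffinose leak with a single-copy reporter lacking a degron, subtracting reporter-free cells, and check the final strain for arrested cells before induction.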